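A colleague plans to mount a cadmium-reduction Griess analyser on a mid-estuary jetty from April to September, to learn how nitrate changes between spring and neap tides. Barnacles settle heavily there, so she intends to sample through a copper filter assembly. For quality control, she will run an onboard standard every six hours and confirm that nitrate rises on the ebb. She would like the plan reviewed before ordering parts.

The filter is the one thing that has to change. In estuarine water, a copper filter makes this type of analyser lose from a fifth to most of its signal. That is established in the field for one estuarine system, and nothing suggests that her jetty would be spared.

Neither of her checks would warn her. The onboard standard never touches the intake, and the biased record still rises on the ebb. Even standard seawater pumped through the copper can read correctly. Copper(I), stabilised by thiols and chloride, may be destroying the assay's diazonium intermediate, though she does not need the cause settled to act.

She should order 0.45 µm polyethersulfone syringe filters, with a plastic holder and guard for good measure. These will not deter barnacles, so regular filter replacement is worth trying.

If some copper part proves unavoidable, she should test it as follows.

1. Collect fresh water at the jetty at both high and low tide, and have portions analysed independently without copper exposure.
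2. Run each water through a plastic intake, the intake with the copper part, and plastic again. Use triplicates, and let the water stand as long as it will between field measurements.
3. Compare the first plastic result with the independent value. If they disagree, service the analyser before continuing.
4. If the copper result falls below the first plastic result by more than replicate scatter, remove the part and recheck nitrate recovery. Such a drop shows bias without explaining it.
5. If all results agree, keep the part provisionally, and compare field readings with independently analysed bottles filled away from the intake.

Any older jetty data collected through copper should be flagged and left unscaled, because the loss varies and tends to be greater in saltier water. With a plastic intake, she should go ahead in April.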